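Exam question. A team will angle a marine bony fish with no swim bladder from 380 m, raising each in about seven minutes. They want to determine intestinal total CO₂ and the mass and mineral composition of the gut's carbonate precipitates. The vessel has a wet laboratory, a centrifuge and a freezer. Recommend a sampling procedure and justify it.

Model answer. Rapid travel through water can introduce some of it into a specimen, biasing any quantity that is sensitive to the addition. An ascent like this probably sends seawater into the anterior intestine, where Na⁺, Cl⁻ and osmolality rise and Mg²⁺ falls. Resting values for those would require fish that had recovered at habitat temperature.

However, the team wants none of them. Total CO₂ and the mass and mineral composition of precipitates are not detectably different after recovery, so deck sampling appears adequate for this work.

They should euthanise each fish on landing, clamp and remove the intestine, and collect its contents. They can then separate fluid from solids, assay total CO₂ promptly from capped tubes, and keep the precipitates for weighing and mineral analysis.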